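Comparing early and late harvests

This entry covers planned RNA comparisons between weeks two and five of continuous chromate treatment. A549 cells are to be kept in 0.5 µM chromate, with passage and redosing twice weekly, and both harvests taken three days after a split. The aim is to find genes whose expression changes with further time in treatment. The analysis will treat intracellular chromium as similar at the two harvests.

Assuming similar chromium causes trouble when a 24-hour exposure is compared with weeks of passaging. At 1 µM, the long-term level in A549 cells is only about a third of the one-day level. Here, however, the earlier harvest is at week two. Chromium in these cells holds steady from week one through week five at doses from 0.2 to 1 µM, so both samples lie on the plateau and the assumption is sound.

1. Keep the medium at 0.5 µM throughout. The height of the plateau rises almost linearly with dose, so changing the concentration for either harvest would create a mismatch.

2. Passage and redose on the same two days each week, with a consistent seeding routine. The plateau applies to this schedule, and consistent handling also limits changes in expression due to density.

3. Carry untreated cultures alongside the treated ones, in at least three independent series. Three extra weeks in culture can change expression even without chromate, and each harvest needs a control of the same age.

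4. Collect both harvests three days after the split, as planned. Feeding affects gene expression and might also affect cellular chromium, so a fixed interval keeps the samples comparable.

5. Record viable counts and confluence at collection. Similar chromium does not imply similar growth, and these records help in interpreting changes in cell-cycle genes.

6. Freeze the lysates, then extract and process both time points together. Otherwise, processing batch would be confounded with time in treatment.

7. Compare each treated harvest with its own control, and test whether that response differs between weeks two and five. No one-day value enters this calculation, so there is no need for an acute dose series or a correction factor. Analyse the two harvests as having similar intracellular chromium.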